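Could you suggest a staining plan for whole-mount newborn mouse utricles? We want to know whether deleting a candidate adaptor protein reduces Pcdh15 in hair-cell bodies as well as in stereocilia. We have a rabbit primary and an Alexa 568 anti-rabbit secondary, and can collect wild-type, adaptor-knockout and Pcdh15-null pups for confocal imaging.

The customary plan is to compare genotypes straight away with your Alexa secondary, but bright stereocilia won't tell you whether it can detect a cell-body pool. In larval zebrafish, such staining shows bundle Cdh23 yet misses the wild-type cell-body pool, so its reduction in myosin mutants goes unseen. Whether that extends to mouse tissue or Pcdh15 isn't established, so check first.

Stain wild-type utricles in two ways with the same primary. Give one set your Alexa secondary. Give the other biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. Include Pcdh15-null and no-primary tissue in both sets.

If those controls retain signal, sort out specificity before going on. If wild-type cell bodies are dark both ways, you can say nothing about loss there. If both methods show the same pools, stay with the Alexa secondary.

If cell bodies appear only with amplification and fade in the controls, amplify for the adaptor comparison. Develop the genotypes identically and score each compartment separately, without converting brightness into fold changes.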